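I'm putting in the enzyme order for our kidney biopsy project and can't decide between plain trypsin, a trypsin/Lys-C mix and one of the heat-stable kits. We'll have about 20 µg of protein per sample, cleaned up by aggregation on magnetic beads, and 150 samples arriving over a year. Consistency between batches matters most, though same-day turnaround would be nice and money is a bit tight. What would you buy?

I'd buy the trypsin/Lys-C mix, all from one lot. Lys-C covers the lysine sites that trypsin tends to miss, making digestion less sensitive to small differences between batches for a modest extra cost.

At 1:50 you need 0.4 µg per sample, or 60 µg in total. Order 100 to 120 µg to cover controls, repeats and waste, preferably in 20 µg vials. Reconstitute as directed and freeze single-use aliquots at −80 °C.

Digest in 50 µL of 50 mM TEAB, pH 8 to 8.5, shaking at 37 °C for a fixed 16 hours. For same-day results, four hours at 1:25 is often enough, but it doubles the enzyme order. Compare both on spare tissue, then keep one schedule throughout.

The alternatives make sense in these cases:

- Plain MS-grade trypsin is best if the mix strains the budget. It is reproducible overnight, with somewhat more missed cleavages.
- A heat-stable kit is worthwhile if results within hours become essential. For protein aggregated on bare silica by butanol/acetonitrile, an hour at 60 °C can also give more identifications than ordinary trypsin overnight at room temperature. That may not hold for other beads or against 37 °C, and it usually costs more per sample, so test it with your beads first.

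Whichever you choose, aliquot a pooled kidney lysate now and digest one aliquot with every batch, tracking identifications, peptide yield and missed cleavages. Cleavage alone can look good while protein stays on the beads. If you can, bank the biopsies and process them in batches of about 24 with clinical groups balanced, since that will help consistency more than the enzyme choice.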